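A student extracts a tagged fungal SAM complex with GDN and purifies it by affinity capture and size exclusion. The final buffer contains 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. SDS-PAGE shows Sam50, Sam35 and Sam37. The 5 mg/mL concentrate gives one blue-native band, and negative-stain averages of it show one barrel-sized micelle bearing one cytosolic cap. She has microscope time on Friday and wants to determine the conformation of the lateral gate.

**1. What would a hasty recommendation get wrong?**

It would send her back to repeat the purification with arginine merely because the protein is SAM. The concern has a real basis. Once extracted into detergent, SAM can form inverted dimers through exposed barrel edge strands, and their open gates confuse the interpretation of conformation. When that happens, including 200 mM arginine from solubilization through affinity elution favors single complexes, and the additive can be left out at size exclusion. However, a preparation that is already monomeric does not need this treatment. Starting again would cost her membranes and perhaps her microscope session.

**2. Which observation decides the matter?**

Her final concentrate contains one species, and that species is a single complex. The lone native band shows that the material is uniform, while the averages identify it as one copy. SDS-PAGE could not have settled this, because single and paired complexes fall apart into the same subunits. A symmetrical size exclusion peak would also have been insufficient, since a uniform dimer can give one and bound detergent complicates size estimates. It matters that she examined the sample after concentration, because this is the material that will go onto the grids.

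**3. How should she proceed?**

She should keep her buffer and follow the usual workflow. First, she should spin the cold sample briefly to remove any debris. Next, she should apply about 3 µL to each glow-discharged grid, blot for a range of times and plunge into liquid ethane. She should screen for thin ice and well-spread particles in varied orientations, then collect movies on the best grid. After motion correction, CTF estimation and picking, she should inspect the 2D classes as she would for any sample. Finally, she should classify in 3D, refine each distinct state and describe the gate as far as its local density allows.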